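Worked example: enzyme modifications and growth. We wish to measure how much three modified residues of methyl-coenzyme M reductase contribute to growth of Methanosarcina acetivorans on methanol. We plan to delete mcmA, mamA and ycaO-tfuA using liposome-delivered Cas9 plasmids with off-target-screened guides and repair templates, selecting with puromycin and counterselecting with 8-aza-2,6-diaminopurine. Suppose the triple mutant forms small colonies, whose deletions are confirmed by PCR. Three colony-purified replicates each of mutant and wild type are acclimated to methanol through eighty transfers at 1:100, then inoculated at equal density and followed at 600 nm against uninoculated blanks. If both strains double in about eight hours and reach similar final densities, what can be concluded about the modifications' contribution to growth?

I picture a freshly edited cell, dependent for its energy on an enzyme that now lacks three modifications. Its small colony suggests that it is struggling, although plate growth need not mirror growth in liquid methanol medium. Off-target cutting seems an unlikely cause with screened guides.

Its descendants are then diluted and regrown eighty times. Each transfer allows about 6.6 doublings, giving roughly 530 generations in which any cell that compensates, perhaps by making more enzyme or stabilising it, outbreeds its neighbours. Is that long enough to matter? As a rough estimate, a variant with a 10% advantage starting at one in a million reaches half the population in about 200 generations, and with a 20% advantage it needs about 100. The sicker mutant also has more to gain than the wild type, so passaging both does not cancel the effect.

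By the time I read the optical density, I am probably watching compensated descendants. PCR would still confirm the deletions, and all three lines could have adapted independently after colony purification. Physiological adjustment to methanol takes only a few transfers.

I can therefore conclude only that the passaged lines can double in about eight hours without these modifications. I cannot conclude that the modifications contribute little, and the likeliest reading is a real defect masked by suppressors. I would measure fresh mutants or early frozen stocks after two or three methanol transfers, sequence early and late populations, and check that restoring the genes rescues any early defect.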